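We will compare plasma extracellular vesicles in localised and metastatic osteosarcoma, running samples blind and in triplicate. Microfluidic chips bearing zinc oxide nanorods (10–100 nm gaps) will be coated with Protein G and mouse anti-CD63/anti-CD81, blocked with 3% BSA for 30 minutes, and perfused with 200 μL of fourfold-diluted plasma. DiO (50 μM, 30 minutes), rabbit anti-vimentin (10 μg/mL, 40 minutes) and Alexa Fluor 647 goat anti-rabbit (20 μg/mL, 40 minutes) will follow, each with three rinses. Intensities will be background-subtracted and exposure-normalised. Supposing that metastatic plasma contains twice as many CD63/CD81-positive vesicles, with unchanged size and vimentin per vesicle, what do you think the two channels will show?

The obvious reading is that both channels will be brighter in metastatic samples, by up to about twofold. DiO reports the amount of captured membrane, which doubles if there are twice as many vesicles of the same size. Alexa Fluor 647 reports total accessible vimentin, which also doubles when each vesicle carries the same amount. This assumes that capture and detection remain within their linear range.

What could undo this is nonspecific staining. Nanorods offer a large surface, DiO is hydrophobic and can aggregate or label retained lipoproteins, and Protein G can bind detection antibodies. To erase the difference, that fluorescence would have to overwhelm the vesicle signal. To create a false difference, it would have to vary systematically between the patient groups.

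Both groups receive the same coating, BSA block, reagent concentrations and rinses, so direct sticking of dye or antibody should be similar. Plasma IgG will also occupy much of the spare Protein G before the staining antibodies arrive. Background subtraction removes some of what remains, and any shared residue compresses the ratio without reversing it. As an illustration, residual background equal to a quarter of the localised group's true signal would turn a twofold difference into 1.8-fold. Even background equal to that whole signal would leave a 1.5-fold difference. An isotype-capture chip run with plasma would measure this offset if you need an exact fold change.

The straightforward expectation holds. Both DiO and vimentin fluorescence should rise in metastatic plasma, approaching twofold, while the vimentin-to-DiO ratio stays roughly unchanged. The brighter vimentin channel would reflect more captured vesicles and would not indicate that each vesicle carries more vimentin.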